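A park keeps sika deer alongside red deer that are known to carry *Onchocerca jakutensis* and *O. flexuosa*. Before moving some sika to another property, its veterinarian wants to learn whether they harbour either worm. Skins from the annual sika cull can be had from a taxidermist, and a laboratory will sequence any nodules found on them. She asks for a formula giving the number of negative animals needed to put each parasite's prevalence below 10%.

The taxidermist receives skins without their carcasses. In red deer, skinning takes *O. jakutensis* nodules with the hide but leaves most *O. flexuosa* in the fascia of the back muscles. That evidence is limited and sika may differ, but she cannot assume that their skins capture both.

Let p be prevalence and s the probability of detecting an infected animal. One animal tests positive with probability p × s, so n independent animals all test negative with probability (1 − p × s)^n, or approximately exp(−n × p × s). Setting this to 0.05 gives the upper 95% limit:

p ≈ 3/(n × s).

A 10% limit thus requires about 30/s animals. For *O. flexuosa* on skins, s is unknown and might approach zero, so no number of skins supports the claim. Sequencing only identifies what was collected. She must raise s by changing the collection.

1. To make n representative, select culled sika irrespective of visible nodules.
2. To keep both tissues available, attend skinning before trimming and pair each skin with its carcass.
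3. Examine the inner skin, especially the lower back and thighs, followed by the carcass fascia from shoulder blades to sacrum and on the thighs.
4. Log each nodule's surface and region. Unavailable surfaces count as unexamined.
5. If worms without nodules also matter, remove roughly 8 by 10 cm of carpal and sternal skin. Use methylene blue or, more reliably, shave it and digest it with subtilisin.
6. Determine species by morphology plus nd5 or cox1, since position is not diagnostic. References may be missing for *O. garmsi*.
7. Cross-tabulate any finds by species and surface to check whether sika follow the red deer pattern.
8. Compute each prevalence or limit from animals examined in the relevant tissue, stating the assumed s.

With skins alone, she can report the proportion with confirmed *O. jakutensis*, but must tell the receiving property that *O. flexuosa* remains unassessed and could be common.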